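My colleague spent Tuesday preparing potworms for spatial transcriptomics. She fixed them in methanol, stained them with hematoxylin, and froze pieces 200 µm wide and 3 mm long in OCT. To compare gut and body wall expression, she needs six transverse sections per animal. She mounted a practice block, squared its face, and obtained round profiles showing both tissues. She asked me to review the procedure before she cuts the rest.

Mounting the molded block and aligning its face is the natural first choice, and here it is correct. Re-embedding on OCT already cut flat on the chuck helps when a thin worm must be sectioned lengthwise, because a degree or two of tilt carries one end out of the plane. Her sections are transverse. A similar tilt only makes each circle imperceptibly oval, and millimeters of tissue remain available for six sections. She should cut the remaining blocks exactly as she did the first.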